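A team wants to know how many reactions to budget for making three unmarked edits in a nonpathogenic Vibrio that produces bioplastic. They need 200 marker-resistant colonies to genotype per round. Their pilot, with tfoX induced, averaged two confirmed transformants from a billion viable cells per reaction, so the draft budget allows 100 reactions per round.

Colonies per reaction equal viable cells, N, times frequency, f, so the budget is 200/(Nf). But f reflects uptake machinery requiring both TfoX and QstR. Inducing only tfoX can leave QstR limiting, inflating the budget perhaps a hundredfold.

Therefore, before budgeting or deleting nucleases, measure f with tfoX alone and with a tfoX-qstR operon, using equal donor. If co-expression multiplies f by g and N holds steady, the budget becomes 100/g. Measure g, because rescue is not well established across strains. Then measure unselected co-transformation under the better condition to check that 200 colonies suffice.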